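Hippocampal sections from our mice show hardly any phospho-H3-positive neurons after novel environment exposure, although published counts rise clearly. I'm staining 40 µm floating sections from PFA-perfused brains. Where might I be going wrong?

My best bet is timing, because neuronal H3 phosphorylation is transient. Try perfusing at 15, 30 and 60 minutes after novelty begins, alongside undisturbed home-cage controls. Check the paper's antibody and units too, since S10ph and S10ph/K14ac are different readouts, and even a good response labels only scattered dentate granule cells.

The quickest check is to look for mitotic cells in the subgranular or subventricular zone of your existing sections. With an S10ph antibody, they should be intense. If they are bright, suspect timing or phosphate loss first, although the weaker neuronal signal may still need amplification.

To limit dephosphorylation, anaesthetise quickly, keep the flush under a minute and go straight to cold, fresh 4% PFA. Postfix no longer than overnight, and use TBS with NaF (1 mM is reasonable) for washes and incubations.

If mitoses are faint too, work on the staining. Try 10 mM citrate, pH 6, at 80 °C for 20 to 30 minutes, then titrate the primary in 0.3% Triton for 48 hours at 4 °C, with ABC/DAB or tyramide detection.

Include one strongly stimulated brain, such as forced swim tissue if your protocol covers it. If that works and novelty doesn't, make the arena more unfamiliar and avoid habituating the mice to it. Count every sixth section through the dentate gyrus.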